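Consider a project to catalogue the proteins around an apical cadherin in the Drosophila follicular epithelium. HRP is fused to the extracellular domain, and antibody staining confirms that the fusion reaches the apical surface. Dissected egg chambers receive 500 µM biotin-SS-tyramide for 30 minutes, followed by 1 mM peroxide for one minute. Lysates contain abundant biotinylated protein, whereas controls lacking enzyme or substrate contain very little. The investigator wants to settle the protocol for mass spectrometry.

These controls show that labelling is enzymatic, but they cannot locate it. Under such conditions the brightest biotin can lie in the basement membrane, several micrometres away. Excess radicals probably saturate nearby targets and diffuse onward to reactive residues in the matrix.

The essential step is to reduce radical production until biotin and bait coincide. Label at 500, 50, 40, 20 and 10 µM, holding peroxide and timing constant. Complete the series, because a tenfold dilution may be too little. Quenching after 15 seconds is an alternative.

Co-stain bait and biotin, image the full epithelial depth, and calculate for each cell:

R = (apical intensity − background) / (basement membrane intensity − background).

Adopt a condition with high R, coincident peaks and reproducibly detectable signal. Titrate afresh whenever the preparation or compartment changes. Whole ovaries may need 40–80 µM, while a Golgi bait may need only 5 µM biotin-phenol. These starting values rest on limited imaging, without confirmation by mass spectrometry, so verify the final condition under the microscope before collecting samples.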